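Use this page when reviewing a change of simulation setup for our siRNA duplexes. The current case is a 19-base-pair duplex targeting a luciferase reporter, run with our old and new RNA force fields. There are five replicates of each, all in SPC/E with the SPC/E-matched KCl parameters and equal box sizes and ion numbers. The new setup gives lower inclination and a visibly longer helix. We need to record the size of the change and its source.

Compare these runs directly. Extra controls are needed when a change of water model also brings different ion parameters, because K⁺ models can bind RNA differently at equal concentration and thereby alter inclination. Here both groups share their water and their ions, so swapping ion sets would change nothing.

1. Record the RNA force field, water model and ion set with each trajectory. This documents that the RNA force field was the only variable.
2. Remove equilibration using one criterion for both groups. Early frames reflect the starting model more than the force field.
3. Check pairing in the helix interior. Report any lasting disruption separately, because an average over intact and broken helices describes neither.
4. Calculate inclination over the central 15 pairs with the same software settings. Omitting two pairs at each end limits the influence of fraying.
5. Check the apparent lengthening with helical rise over those same pairs. End-to-end distance is unreliable because an opened terminal pair can change it while the core stays the same.
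6. Take one mean per replicate, then subtract the old group's average from the new group's. Use √(s_old²/5 + s_new²/5) as the standard error, with each s being the standard deviation of replicate means. Individual frames are too correlated to serve as replicates.
7. Form a Welch confidence interval and inspect the runs for drift. Extend them if the averages are still moving, since slow relaxation can mimic a lasting difference.
8. Attribute a resolved shift to the RNA force field. This is unsurprising, as it generally influences helix shape more than water or ions do. Any accompanying change in bound K⁺ also follows from the new RNA parameters.

Before adopting the new force field as more accurate, compare it with experimental data. The simulations alone establish only that the two differ.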